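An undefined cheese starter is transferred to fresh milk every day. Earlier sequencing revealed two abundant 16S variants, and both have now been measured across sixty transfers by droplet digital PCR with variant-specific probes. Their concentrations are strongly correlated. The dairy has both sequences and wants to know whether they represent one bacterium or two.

Let strain i have genome abundance nᵢ(t) and carry aᵢ copies of the first variant and bᵢ of the second. Ignoring measurement bias and noise, the ratio is

R(t) = Σ aᵢnᵢ(t) / Σ bᵢnᵢ(t).

One strain gives the constant a/b. Two species, each carrying one variant and growing so that n₂ = kn₁, give a₁/(kb₂), which is also constant. Independent droplet sampling adds memoryless noise to either case.

Now take two strains with copy ratios of 5:1 and 3:3. Every cell contains both variants, yet slow turnover moves R between 5 and 1, producing autocorrelation.

Therefore R cannot decide the question, and we need aᵢ and bᵢ independently. Classify both sequences, then search whole genomes of their taxa and relatives, counting matching loci. A genome with exact copies of both supports merging tightly covarying variants. Matches to separate taxa, with cross-divergence well above that among copies (usually 1% or less), support two organisms. Close variants lacking a common genome remain undecided.

References only show what a cell can carry, and this inference is little tested. Assaying purified starter colonies checks it directly.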